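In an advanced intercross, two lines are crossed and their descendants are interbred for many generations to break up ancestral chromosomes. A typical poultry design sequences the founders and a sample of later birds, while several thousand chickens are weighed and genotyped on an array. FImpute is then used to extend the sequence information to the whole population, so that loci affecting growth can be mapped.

A well-recorded cross still needs markers to tell its haplotypes apart. Where the array is thin and sequence variants are exceptionally plentiful, predictions deteriorate, and a few such megabases may cause FImpute to quit the chromosome altogether. Supplying all quality-filtered variants without inspection is therefore risky.

Begin by dividing each chromosome into 1-Mb segments and plotting the numbers of array markers and sequence variants against their medians for that chromosome. List the segments short of markers, giving priority to those with surplus variants. This takes judgement, as there is no proven threshold, and coordinates from other species or assemblies do not transfer.

Leave listed segments in unless a chromosome fails. In that event, take its most extreme block out of the reference, target and map files, number the markers afresh and run it again. State that the block went untested.

Experience of this failure comes mainly from sheep and cattle, so measure the effect in your birds. Withhold each fifth of the sequenced intercross birds in turn, impute them from array sites alone, and correlate predicted with observed genotypes. Growth loci in segments averaging below about 0.7 should not be trusted.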